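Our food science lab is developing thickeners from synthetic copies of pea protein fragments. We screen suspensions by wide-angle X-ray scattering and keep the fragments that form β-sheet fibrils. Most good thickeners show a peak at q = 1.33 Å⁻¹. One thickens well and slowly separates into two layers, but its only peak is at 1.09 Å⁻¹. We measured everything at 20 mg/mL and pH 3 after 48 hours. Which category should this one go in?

Measure its amide I infrared spectrum before you categorize it. Your screen can reject real β-sheet fibrils, because some give no reflection at the strand spacing. The proposed reason is that an oblique lattice removes the reflection while the strands stay about 4.8 Å apart.

For the spectrum, first get rid of trifluoroacetate left from synthesis, for example by repeated freeze-drying from dilute hydrochloric acid. Dissolve the fragment in D₂O at 20 mg/mL, reproduce the acidity and wait 48 hours. The counterion must match too, so repeat the scattering on the exchanged material if it has changed. An intense, narrow band at about 1620 cm⁻¹ is evidence for sheets, whether or not there is also disordered material absorbing near 1650 cm⁻¹.

Next, convert your peaks with d = 2π/q. The usual one is 4.7 Å and the odd one is 5.8 Å, so this fragment packs differently. The 5.8 Å repeat may be the distance from one sheet to the next. That distance is commonly 8–12 Å, but closely stacked sheets can fall below this range.

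Then establish whether there are fibrils, using cryo-electron microscopy and small-angle scattering. Fit an elliptical cylinder to the small-angle curve, take the semiaxes a and b, and compare the area πab with those of your other thickeners. Larger sections, bundling and a sharp peak corresponding to roughly 2 nm would all be supporting signs of altered packing. The layering you noticed fits that picture, although it cannot settle the matter.

If you find the sheet band and fibrils, keep the fragment and list it as differently packed β-sheets. If the band is missing, investigate other conformations, because the 5.8 Å peak cannot prove β-structure by itself. Until then, record "different packing, possibly stacked sheets, β-structure not ruled out."

Keep the stacking label provisional either way. This behavior is known from only a few peptide families, and checking the assignment for yours would take diffraction from aligned fibrils.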